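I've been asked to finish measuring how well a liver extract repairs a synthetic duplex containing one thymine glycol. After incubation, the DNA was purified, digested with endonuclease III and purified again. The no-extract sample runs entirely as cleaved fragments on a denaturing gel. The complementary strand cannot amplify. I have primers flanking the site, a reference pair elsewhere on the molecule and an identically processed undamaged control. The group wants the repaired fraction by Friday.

Could unrepaired strands still be copied? With intact thymine glycol they could, and I'd want non-proofreading Taq with a primer ending one nucleotide beyond the lesion. But these samples were digested, so unrepaired strands are already severed between the primer sites. There is no lesion left to read through, and the flanking pair will do.

I'll take test Ct minus reference Ct, subtract the same difference for the undamaged control, and calculate 2^(−ΔΔCt) after checking efficiency. As usual, the no-extract sample will set my baseline.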